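If two different inhibitors barely slow a fungus, a microbiologist will assume that their target hardly matters. Yet in a tolerant strain, removing the target's gene can hurt much more than either drug. Perhaps neither drug gets inside in sufficient quantity.

A microscopist can be caught similarly. Mouse sections stain negative for both the tag and the repeats of an engineered protein, although denatured extracts contain it. Possibly its shape defeats both stains. Neither explanation is proven, but each pair of tests has a requirement in common.

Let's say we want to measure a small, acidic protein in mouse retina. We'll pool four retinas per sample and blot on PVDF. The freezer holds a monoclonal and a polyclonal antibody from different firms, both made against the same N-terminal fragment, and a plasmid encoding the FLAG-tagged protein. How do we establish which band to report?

Once again, two witnesses rely on one source. If that source misleads, they tell the same story, and we believe it twice as readily. The antibodies are our two drugs or two stains, and the fragment is their common dependency. But those examples overlooked something real, whereas we might accept something false and quantify a stranger. So we need a control in which the signal must disappear.

Remember that overlapping antibodies can probably share an intense off-target band, and that FLAG can slow migration out of proportion to its mass. Together they can steer you above the faint, genuine band. Express the protein without its tag, obtain a C-terminal antibody, and probe equally loaded wild-type and verified knockout retina with all three. Go through the bands individually, and report the one that matches the untagged product and disappears throughout.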